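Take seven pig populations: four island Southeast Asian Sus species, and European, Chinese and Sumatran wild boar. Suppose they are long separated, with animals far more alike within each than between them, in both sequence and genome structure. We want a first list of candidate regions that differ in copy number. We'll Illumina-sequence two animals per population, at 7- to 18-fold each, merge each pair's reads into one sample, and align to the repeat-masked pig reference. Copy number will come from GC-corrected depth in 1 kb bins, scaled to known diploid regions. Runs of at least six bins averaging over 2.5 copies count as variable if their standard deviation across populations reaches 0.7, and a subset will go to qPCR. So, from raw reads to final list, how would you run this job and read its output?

Let's start with what merging costs us. We lose individual genotypes, and an 18-fold animal outweighs a 7-fold partner. That would matter if partners differed about as much as populations do, but here they are far more alike, so either represents its population well enough for a first list.

Next we size up counting noise. Each merged sample has 14- to 36-fold coverage. With 100-base reads, even the shallowest gives roughly 840 reads across six unmasked diploid bins. At three copies, the error is roughly 0.1 copy, and it stays far below 0.7 even if masking removes half the sequence.

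Then we ask whether the island species map less well to a domestic pig reference. Scaling each sample to its own diploid regions removes the general loss. We would need a local loss of roughly a third at a four-copy locus to fake a call, which is plausible for occasional divergent paralogues but unlikely across most of the list.

So we run it as proposed. We trim reads, remove duplicates per library, confirm identities and merge the pairs. We align with enough mismatch tolerance for these species, retaining multiple placements so that duplicated sequence is counted. We calculate depth over unmasked bases, correct for GC per sample and set the diploid controls to two, handling sex chromosomes separately. Then we find runs of at least six bins averaging over 2.5 in any population, combine them into common intervals, estimate all seven values for each and keep those with a standard deviation of at least 0.7. For qPCR, we choose regions spanning the effect sizes, with primers in conserved sequence. We read the output as candidate population differences in multi-copy regions of about 6 kb or more, expecting most strong calls to hold. Simple deletions, shorter events and sequence absent from the reference fall outside its scope.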